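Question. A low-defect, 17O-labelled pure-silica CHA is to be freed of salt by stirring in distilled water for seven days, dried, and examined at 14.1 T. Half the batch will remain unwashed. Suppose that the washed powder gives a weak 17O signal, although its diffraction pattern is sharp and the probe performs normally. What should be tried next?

Model answer. The procedure leaves a labelled solid for days in an unlabelled liquid that shares the labelled element. If bonds can open and close again, atoms pass between the two while the structure persists. Diffraction of X-rays reports where atoms sit, and says nothing about their isotope.

The wash water has probably replaced much of the 17O with 16O. Blaming the original labelling would waste another batch on the same wash.

Hydrophobicity and low silanol content do not prevent this. A stirred week at room temperature can exchange 40–50% of CHA's oxygen. First compare dry washed and unwashed portions by short-flip-angle 17O MAS, normalised to mass. The washed one should give roughly half to 60% of the signal. If so, it needs three to four times the scans. Keep the remainder dry and run it unwashed if possible. Otherwise, test a brief rinse on a small portion first.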